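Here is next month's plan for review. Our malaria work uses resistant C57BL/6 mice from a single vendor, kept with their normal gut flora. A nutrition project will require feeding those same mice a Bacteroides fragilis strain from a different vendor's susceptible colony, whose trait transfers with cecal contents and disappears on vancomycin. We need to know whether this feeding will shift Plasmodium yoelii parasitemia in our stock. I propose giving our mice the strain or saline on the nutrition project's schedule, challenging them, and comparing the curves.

A gut isolate can have no effect in untreated mice from another vendor and still restore malaria susceptibility in vancomycin-treated mice from the affected colony. That matters when someone is searching for contributors and would throw a strain away after one negative screen.

Your decision, though, concerns what this feeding does to your own stock with its flora intact. Those animals are the population of interest. If the strain has no effect in them, that is the answer you need, whether it lacks partners, fails to establish or meets an unresponsive host. Treating the donor colony with an antibiotic would tell you about mice that you do not intend to use.

Randomize several cages to each arm, keep the arms apart to prevent spread of the strain, and challenge them from one parasite preparation. Read the smears blind, and use enough animals to detect the smallest shift that would disturb your work. Report the difference and its confidence interval for this stock and schedule. Go ahead as proposed.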